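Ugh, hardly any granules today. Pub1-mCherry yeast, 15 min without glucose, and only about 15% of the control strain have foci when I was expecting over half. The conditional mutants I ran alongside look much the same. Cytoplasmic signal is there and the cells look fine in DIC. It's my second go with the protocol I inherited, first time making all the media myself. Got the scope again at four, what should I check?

My best bet is leftover glucose. Check that your starvation medium wasn't made from a premix containing dextrose, and try a glucose test strip if you have one. Wash twice in prewarmed glucose-free medium, removing all the supernatant, and mount in it too, since glucose dissolves granules within minutes.

Next, does your protocol heat the control along with the mutants? An hour at 37°C can itself suppress granules. If so, compare your usual shift with no shift and with ten minutes in prewarmed 37°C medium, checking later that this still inactivates your mutants.

The culture may also have been too dense. Dilute now to reach OD 0.4 to 0.6 by about three.

At four, run just the control in your medium and a labmate's proven batch, imaging z-stacks at 10, 15 and 30 minutes. If only theirs works, remake yours. Starve longer only if both work late, since granules usually form by 10 minutes and can start resolving by 30. If nothing works, try 46°C for ten minutes to confirm the marker responds. Don't interpret the mutants until the control works.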